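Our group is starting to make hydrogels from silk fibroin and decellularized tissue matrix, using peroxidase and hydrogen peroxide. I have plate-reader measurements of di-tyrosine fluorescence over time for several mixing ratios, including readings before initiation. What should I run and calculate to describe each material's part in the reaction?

Plan around matrix-only wells that receive both reagents. The reaction can erode matrix background for about ten minutes, increasingly so as peroxide rises. Neither your initial readings nor omitting peroxide will account for that.

1. Run the blends beside each ingredient at matching concentrations and reagent doses. Monitor drift using matrix without peroxidase.
2. Measure before and just after initiation, then no more than five minutes apart.
3. Zero silk and blends at the pre-peroxide value, or the next reading if dilution matters.
4. Zero matrix-only wells at the time their average stops falling, and keep the curve from there. Report the preceding fall separately.
5. Compare each blend with the summed silk and matrix curves. Mixing may alter both crosslinking and background loss, so you cannot cleanly assign each material a share.
6. Add the fall back to each blend's plateau, and withhold any conclusion this overturns. Verify gelation independently.

This pattern is documented for only one matrix source, so inspect every batch and concentration. If nothing falls, use the usual baseline.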